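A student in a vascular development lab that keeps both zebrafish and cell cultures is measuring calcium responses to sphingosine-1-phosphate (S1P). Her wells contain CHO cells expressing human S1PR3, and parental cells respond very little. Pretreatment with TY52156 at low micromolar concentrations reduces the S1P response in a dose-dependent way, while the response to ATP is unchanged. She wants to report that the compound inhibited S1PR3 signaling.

**1. When can an S1P antagonist's label mislead?**

It can mislead when mammalian selectivity is assumed in zebrafish embryos. There, 100 µM TY52156 in the water appears selective for S1pr1, so drugs are chosen by which receptors' overexpression phenotypes they rescue.

**2. Does that concern apply to her wells?**

No. She is testing the human receptor in cultured mammalian cells, which is the setting the label describes.

**3. How should she proceed?**

She should normalize to vehicle, fit the inhibition curve and report S1PR3 inhibition as planned.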